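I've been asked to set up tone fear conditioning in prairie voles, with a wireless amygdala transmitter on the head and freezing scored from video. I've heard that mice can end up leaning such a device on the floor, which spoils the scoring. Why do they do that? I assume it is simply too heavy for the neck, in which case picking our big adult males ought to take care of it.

Even adult male mice can prop a transmitter on the floor or wall, nose down or head tilted, making rest indistinguishable from freezing. Load is my best guess too, but the strangeness of wearing it could matter, and voles may behave differently. I can't rely on picking males.

Before committing the cohort, I'll film four implanted, unconditioned voles side-on for whole sessions with and without it, counterbalancing order. If it brings propping or extra immobility, I'll see whether lightening or supporting it helps, and refilm. If the postures stay, I'll measure freezing in separate voles without transmitters.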